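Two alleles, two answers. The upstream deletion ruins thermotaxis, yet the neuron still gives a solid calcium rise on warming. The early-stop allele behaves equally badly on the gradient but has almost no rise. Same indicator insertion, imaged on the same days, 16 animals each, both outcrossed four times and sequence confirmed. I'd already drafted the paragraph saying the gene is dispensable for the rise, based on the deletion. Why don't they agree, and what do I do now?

My best bet is that the deletion isn't a null. An upstream deletion can spare a transcript from a downstream promoter, or remove expression in only some cells. Enough protein could remain in your neuron for the calcium rise, while behavior fails because it needs more protein or needs the gene elsewhere. Hold that paragraph, because the stop allele suggests that the gene is required.

The other main possibility is a linked mutation in the stop strain, which can survive four outcrosses. Less likely, the truncated protein interferes with signaling, in which case heterozygotes may also respond poorly.

Compare baseline brightness in your existing movies too. Even the same insertion can be dim in a null if its promoter depends on the gene, as gcy-8 does on tax-2 and tax-4. If the stop strain is dim, confirm that a wild-type-sized rise would exceed its noise.

Next, map both lesions onto the annotated isoforms. A stop in a shared exon and a deletion affecting only one start would largely explain things. Check for surviving transcripts by RT-PCR downstream of the deletion, remembering that whole-animal RNA won't tell you which cells make them.

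Then express wild-type cDNA in that neuron in the stop mutant, and test imaging and thermotaxis. A restored rise shows that the gene acts there. If rescue fails, try a genomic fragment, and fall back on a CRISPR deletion of the whole coding region.

For now, if brightness checks out, write: "Both alleles disrupted thermotaxis, but only the early-stop allele strongly reduced the calcium response, suggesting that the deletion retains some function."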